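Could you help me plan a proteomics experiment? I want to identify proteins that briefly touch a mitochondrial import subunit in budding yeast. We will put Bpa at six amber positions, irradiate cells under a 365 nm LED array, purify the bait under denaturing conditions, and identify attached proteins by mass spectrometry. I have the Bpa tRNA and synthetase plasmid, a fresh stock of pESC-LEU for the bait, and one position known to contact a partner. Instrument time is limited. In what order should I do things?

Inactivate the leucine tRNA gene in pESC-LEU before you clone the bait. It comes with the marker fragment and is reported to greatly reduce Bpa incorporation. A mass spectrometer depends on that incorporation just as a blot does. Bait lacking Bpa captures nothing, so real partners could drop off your list.

1. Find the gene in the actual sequence, since the map may omit it. It starts 463 nucleotides before the LEU2 start codon.
2. Check that HpaI and SfoI cut there and nowhere else. Digest with both, purify the large fragment, and ligate its blunt ends. If the sites are unsuitable, remove the gene by inverse PCR while preserving the LEU2 promoter.
3. Sequence across the join and confirm that transformants grow on medium lacking leucine.
4. Replace the galactose promoters with your bait under its native promoter. Add a C-terminal triple FLAG tag followed by a non-amber stop.
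5. Put a single amber codon in each construct, beginning with the known contact and one or two others. Keep the unmutated parent as a control.
6. Grow these with and without 0.5 mM Bpa and blot for full-length bait. Substantial signal without Bpa indicates readthrough, which is why complementation alone cannot prove incorporation.
7. Irradiate on ice, starting at about 54 kJ per square meter over 15 minutes. That corresponds to 6 mW per square centimeter at the sample. The known contact must give a shift that needs both Bpa and light.
8. Build the remaining variants and book the spectrometer, including unirradiated samples and the parent. Bpa reaches only about 3 angstroms, so an undetected protein may still bind elsewhere on the bait.

The interference has been described only qualitatively, and its mechanism is unsettled. You can gauge it during the pilot by running your known contact on the stock and repaired vectors side by side.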